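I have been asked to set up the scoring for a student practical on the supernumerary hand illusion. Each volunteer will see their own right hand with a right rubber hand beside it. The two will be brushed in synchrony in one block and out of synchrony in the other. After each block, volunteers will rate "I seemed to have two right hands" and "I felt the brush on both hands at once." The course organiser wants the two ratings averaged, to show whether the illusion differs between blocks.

Would the average lose anything here? It causes trouble when a left rubber hand is compared with a right one, because ownership falls while ratings of touch on both hands stay high, which dilutes the difference. Our rubber hand is a right hand throughout, though, and only the timing changes. The pooled score detects the illusion against asynchronous brushing, so the organiser's plan suits this comparison. I will average the two ratings for each volunteer in each block and compare the blocks with a paired test.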